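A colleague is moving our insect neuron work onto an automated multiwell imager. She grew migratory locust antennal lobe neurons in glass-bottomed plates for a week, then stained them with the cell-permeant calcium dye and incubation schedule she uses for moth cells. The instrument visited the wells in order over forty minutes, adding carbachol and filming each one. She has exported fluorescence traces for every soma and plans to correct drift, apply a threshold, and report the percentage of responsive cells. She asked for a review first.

A percentage calculated now could count responsive neurons as silent, especially in the wells read last. Cultured locust neurons quickly compartmentalize and export several common acetoxymethyl (AM) ester dyes, whatever instrument is watching. Trapped dye glows without following cytosolic calcium, and drift correction cannot restore a response that was never reported. Success in moth cells does not validate this loading.

I recommend a pilot plate with Cal-520 AM beside her present dye. For Cal-520, wash for 10 minutes in L15 containing 10 mM HEPES at pH 7.3, then load at 8 µM in that medium for 90 minutes at 30 °C.

She should look for diffuse fluorescence lasting the whole run. Bright specks suggest sequestration, while dimming in wells kept dark suggests export. She should also add the ionophore calcimycin at 5 µM to some wells early and others late. It bypasses receptors, so weak responses implicate the dye, and weaker late responses call for a shorter run or different loading.

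The reported dye failures are qualitative and come from one laboratory. If her dye passes this pilot, she can keep it.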